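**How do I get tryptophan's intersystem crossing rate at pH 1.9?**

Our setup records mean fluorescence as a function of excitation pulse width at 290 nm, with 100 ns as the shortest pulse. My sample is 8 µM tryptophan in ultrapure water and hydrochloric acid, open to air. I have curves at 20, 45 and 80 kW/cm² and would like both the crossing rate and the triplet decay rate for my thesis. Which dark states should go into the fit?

**Best answer**

You need three dark states, but you need a different solution first. With only HCl present, fluorescence climbs between about 0.5 and 10 µs, probably because excitation turns dim cations into brighter zwitterions that are slow to re-equilibrate. The triplet lowers the signal at 1–3 µs, so the climb can cancel it, and your fit would find too little triplet or none.

Adding 40 mM HEPES makes this negligible. It is a poor pH buffer at 1.9, but it evidently accelerates proton exchange, by around fortyfold. Here is what I would do.

1. Dissolve 0.477 g of HEPES, add tryptophan for a final 8 µM, titrate to pH 1.9 with HCl, and make up to 50 mL.
2. At 80 kW/cm², compare samples containing 0, 5, 10, 20, 30 and 40 mM HEPES. The climb should disappear and the last curves should overlap. A falling curve alone proves little, because it can conceal a leftover rise.
3. Repeat your three irradiances on the buffered sample at about 1% duty cycle. Also measure a deoxygenated portion, which will have a larger triplet amplitude.
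4. Fit the curves globally with a triplet, a radical relaxing in 60–100 µs, and a slower dark state. Below saturation, the triplet fills at b = σΦ·τ·kisc, where σΦ is the excitation rate, τ the fluorescence lifetime and kisc the crossing rate. If kt is its decay rate, it relaxes at b + kt with amplitude b/(b + kt).
5. Use the lifetime at your pH, where the 1 ns cation dominates. Borrowing the neutral 3 ns value makes kisc up to threefold too small.

For orientation, neutral solutions have kisc near 28 µs⁻¹ and kt near 0.74 µs⁻¹ in air or 0.09 µs⁻¹ after deoxygenation. These have not been independently established in acid, so check whether your own curves constrain them. Your pulses are also too long to resolve a protonated triplet lasting about 26 ns.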